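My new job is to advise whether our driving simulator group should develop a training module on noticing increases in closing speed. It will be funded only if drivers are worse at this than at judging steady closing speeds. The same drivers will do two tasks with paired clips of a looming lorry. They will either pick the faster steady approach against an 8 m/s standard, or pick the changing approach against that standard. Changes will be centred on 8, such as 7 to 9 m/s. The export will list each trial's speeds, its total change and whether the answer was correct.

The funding decision rests on which column I fit. Total change is tempting, but 7 to 9 counts as 2 m/s when the clips only ever differ by 1 m/s. On that scale, drivers with no special difficulty would appear around 1.4 to 2 times worse, and I could end up recommending training on the strength of arithmetic.

I'll make a column for last speed minus 8 and fit accuracy against it in each task. From each driver's 75% points I'll get a change-to-steady ratio, then estimate the group ratio and its confidence interval. Total change can go in a second, labelled table.

What if the ratio sits near 1? My money is on drivers comparing the clips' opening or closing moments, although they could be using the change itself badly, in which case my rescoring would hide a real cost. If the group needs that settled, I'd try scattering base speeds widely between clips to see whether performance holds. For this decision, I'll back the module only if the rescored ratio is reliably greater than 1.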